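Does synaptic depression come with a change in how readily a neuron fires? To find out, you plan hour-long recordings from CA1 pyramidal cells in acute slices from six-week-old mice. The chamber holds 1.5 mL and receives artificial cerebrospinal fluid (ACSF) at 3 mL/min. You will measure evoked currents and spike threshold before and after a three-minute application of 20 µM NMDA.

A quick average after simple washout could describe only the hardiest neurons, because others can depolarize irreversibly and drop out.

To see why, follow the drug. A mixed bath retains the fraction exp(−flow × time/volume), so this chamber still holds nearly 3 µM NMDA a minute into the rinse, and the tissue clears later. Meanwhile, depolarization has relieved magnesium block. Leftover agonist can therefore drive current that maintains the depolarization. This loop is the probable cause of the losses, though it is unproven, and interrupting it calls for an antagonist.

Accordingly, follow the three minutes of NMDA immediately with 100 µM APV for five minutes from a primed line, then resume ACSF. Use 1.3 mM Mg²⁺ and 1 mm-free bubbles of carbogen to gas the solutions as usual, and include 1 mM ascorbate throughout. Induction has already been triggered, so long-term depression still develops. Verify the protection by counting cells that fail to repolarize.

Threshold can also creep upward during an hour without NMDA. Your estimate should therefore be the change in treated cells minus the change in time-matched cells given APV alone.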